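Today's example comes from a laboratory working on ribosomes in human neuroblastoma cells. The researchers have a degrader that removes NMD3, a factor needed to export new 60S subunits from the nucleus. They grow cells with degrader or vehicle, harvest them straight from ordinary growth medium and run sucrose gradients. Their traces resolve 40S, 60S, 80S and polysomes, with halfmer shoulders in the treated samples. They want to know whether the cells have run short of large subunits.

Most people would begin by measuring the halfmers and comparing free 60S with free 40S. Here, that is the right choice.

You may remember that halfmers mislead when we use them to measure ZNF598 activity under anisomycin. That drug produces them even in ZNF598-knockout cells, so they cannot simply be credited to the splitting of collided ribosomes. For that question, we score the shift from polysomes into 60S and 80S.

But look at how these cells were handled. They came straight from growth medium, with no collision-inducing challenge, and the target is a factor that supplies large subunits. When 60S is scarce, a 40S subunit waits at the start codon for a partner, and its mRNA sediments as a halfmer. The shoulder reflects the very defect we are asking about.

So proceed as usual. Integrate the shoulders consistently, divide by total ribosomal absorbance, and compare degrader with vehicle across biological replicates. Then calculate the ratio of free 60S to free 40S. More halfmers together with a lower ratio support a shortage of large subunits.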